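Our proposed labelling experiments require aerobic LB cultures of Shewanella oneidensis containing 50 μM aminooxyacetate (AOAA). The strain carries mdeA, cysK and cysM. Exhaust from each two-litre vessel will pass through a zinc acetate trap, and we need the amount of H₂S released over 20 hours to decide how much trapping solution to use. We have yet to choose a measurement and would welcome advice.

An inhibitor paired with a net output makes me pause, because a drug that touches both supply and removal spoils any attempt to assign the change to one enzyme. AOAA is known as a blocker of sulfide production, yet it raises release in this organism, probably by inhibiting the sulfide-consuming enzyme CysK.

That may well happen in your vessels. However, you are assigning nothing to an enzyme. The trap receives whatever escapes, and a measurement on the treated culture already includes every action of the drug.

An ordinary assay will do. Run the intended culture with its AOAA, at the intended aeration, and collect the exhaust in excess zinc acetate for 20 hours. Assay the trapped sulfide by methylene blue against standards, and size the trap from replicate runs with your usual margin.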